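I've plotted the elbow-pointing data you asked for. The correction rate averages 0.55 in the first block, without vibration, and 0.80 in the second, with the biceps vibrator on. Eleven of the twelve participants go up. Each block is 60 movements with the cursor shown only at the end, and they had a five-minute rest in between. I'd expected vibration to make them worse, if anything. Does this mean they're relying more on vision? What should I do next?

Not necessarily. My first suspicion is that block one includes learning the elbow-to-cursor mapping. Large early errors on one side dominate the regression of error change on previous error and lower the rate, so block two could score higher even without vibration.

Plot signed errors against trial number, then find each person's steady state in each block, since vibration may restart learning. Take a robust mean of the last ten errors, extend backward one trial at a time, and keep the window with the narrowest 95% confidence interval. Refit there using robust regression with an intercept. This rule can pick unsettled trials, so check that errors are flat and near zero, distrust very short windows, and try a later start. If the gap closes, early learning probably explains it.

Vibration may also have added endpoint noise. Independent scatter pushes the rate toward 1, because an extreme error tends to be followed by a more ordinary one even without correction. Compare steady-state SDs between blocks, and see whether those whose scatter grew most also gained most in rate. If block two is noisier, add random noise to block one's steady-state endpoints to match its variance, and refit. If the rates then match, noise could explain the remaining gap. A real increase in reliance on vision is also possible.

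For the next run, counterbalance the order, give about 20 practice movements (more if errors haven't settled), and add small random shifts to the endpoint cursor, around one baseline SD, for 100 or more trials per condition. Regress the next movement's change on the imposed shift, which is independent of the participant's own noise. That measures a different quantity from your current rates, but stronger correction of those shifts under vibration would be good evidence for greater reliance on vision.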